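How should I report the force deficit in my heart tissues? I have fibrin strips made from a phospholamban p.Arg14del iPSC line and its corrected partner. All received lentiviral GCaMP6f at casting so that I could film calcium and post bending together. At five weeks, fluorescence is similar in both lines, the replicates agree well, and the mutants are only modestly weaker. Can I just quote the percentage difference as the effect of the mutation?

Most people would, assuming a shared sensor cancels out. But GCaMP binds Ca²⁺ for weeks, which can partly treat mutant tissue while slightly weakening controls. That could hide half the deficit, however well expression matches.

Cast untransduced, empty-vector and sensor tissues from both lines. In each arm, calculate R = mean mutant force / mean control force. Quote 1 − R from the untransduced arm. If R(sensor) / R(empty vector) exceeds one, that indicates masking. Evidence across lines is thin, so check yours. Meanwhile, label your figure as conditional on GCaMP and possibly a substantial underestimate.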